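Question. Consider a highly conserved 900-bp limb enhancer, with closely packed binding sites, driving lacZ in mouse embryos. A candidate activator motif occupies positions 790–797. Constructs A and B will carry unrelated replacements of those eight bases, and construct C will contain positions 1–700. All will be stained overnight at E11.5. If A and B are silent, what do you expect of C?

Model answer. A and B retain a corrupted region beside intact ones, whereas C discards it. In a tightly coupled system, corruption can be worse than loss, because it may impair whatever remains. Proteins around the altered motif might prevent positions 1–700 from working, so assuming that C is silent risks overstating the motif's necessity.

C may be silent, but it may also stain in the correct place. Agreement between substitutions doesn't establish that deletion will match them, so C must be tested beside wild type. Reduced staining would support activating input. Retained staining calls for inverting roughly positions 760–830, with and without a replacement, where expression from both would favor local disruption. C might also have lost a repressor along with a true activator. Before excluding activation, especially without inversion rescue, mutate the neighboring sites alone and on the A background, looking for elevated or recovered expression.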